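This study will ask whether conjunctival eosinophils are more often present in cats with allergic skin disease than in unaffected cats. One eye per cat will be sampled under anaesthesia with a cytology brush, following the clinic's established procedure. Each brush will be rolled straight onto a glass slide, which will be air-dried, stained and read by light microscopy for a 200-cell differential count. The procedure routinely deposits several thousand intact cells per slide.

The choice of brush would need revisiting if samples were going for DNA extraction and PCR. In that setting, on healthy conjunctiva of anaesthetised cats, one small flocked swab is known to average about five to six times the host DNA of a cervical brush. Our endpoint, however, is read directly from stained cells. Nothing is extracted or amplified, and the slides carry far more intact cells than the count requires. A difference in DNA yield gives no reason to alter this procedure.

Slides will be coded so that the reader does not know each cat's group. The reader will follow a fixed path through well-spread areas, classify 200 intact nucleated cells and record the number of eosinophils. A cat will count as positive if at least one is found.

We will report the proportion positive in each group and the difference with its 95% confidence interval, and compare groups with Fisher's exact test. Eosinophil percentages will be summarised by median and range. All cats will be sampled with the brush as planned.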